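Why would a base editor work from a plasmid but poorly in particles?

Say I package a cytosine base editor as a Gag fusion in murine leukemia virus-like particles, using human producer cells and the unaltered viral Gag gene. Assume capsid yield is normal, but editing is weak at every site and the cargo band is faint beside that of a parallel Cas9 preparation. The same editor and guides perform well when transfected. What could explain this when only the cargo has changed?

Your faint band with normal capsid says that the preparation is short of editor. A backbone's success with one cargo does not establish how much of another it delivers, and the native Gag coding sequence can limit the supply of a fused base editor.

This is established for AncBE4max in the MMLVgag-3xNES fusion made in Gesicle 293T cells. There, human-codon-optimizing Gag gives about twice as much editor in the preparation and raises editing in cultured cells, severalfold at best. The protein is identical, so the enzyme itself has not improved. It remains open whether each particle carries more or more particles carry editor. With a different editor or producer line, the same limit is a possibility that you have to test.

Leave the deaminase alone for now. Recode Gag in the fusion only, keeping your Gag-Pol helper, and make independent batches of both versions. Measure editor and p30, then compare editing at several sites at nonsaturating doses. Adopt the recoded construct if content and editing both rise.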